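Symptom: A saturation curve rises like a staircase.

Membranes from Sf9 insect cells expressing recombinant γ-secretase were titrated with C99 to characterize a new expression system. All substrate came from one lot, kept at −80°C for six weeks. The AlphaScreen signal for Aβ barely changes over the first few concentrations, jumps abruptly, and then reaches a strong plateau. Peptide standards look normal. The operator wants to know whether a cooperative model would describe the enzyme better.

Likely cause: Suspect the stored substrate before changing models. Frozen C99 can retain high activity at saturation yet produce steps, lags or scatter at low concentrations, particularly after a week. Donor and acceptor beads probably bind separate molecules within an Aβ aggregate, inflating the signal most where product is scarce. Synthetic standards do not reproduce this behavior.

Remedy: Steps 1 and 5 matter most.

1. Purify new C99 for each run. Begin reactions directly after elution, neutralization and quantification, with any conditions being compared run together.
2. During purification, solubilize the membranes in newly made 1% CHAPSO, dilute, and hold at 37°C for two to three hours to increase activity. Use 0.25% CHAPSO in the reactions.
3. Select the incubation from a time course, allowing for initial delays of about 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, since aggregation grows with time.
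4. Bring C99 below 5 nM for detection and match it in the standards, because it competes for the N-terminal antibody. If Aβ drops beneath the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
5. Serially dilute real reactions, especially those at and below the jump. Multiply each calculated concentration by its dilution factor. Accept a range only if these values agree within replicate error. If none does, prepare substrate again, as more wells cannot correct bias.
6. Fit accepted rates to v = Vmax[S]/(Km + [S]). Give each product its own apparent Km, since the Aβ40 share declines as substrate increases. Consider cooperativity only if the steps return with fresh C99.

Limits: The storage effect is a qualitative finding from a single laboratory, and aggregation is inferred. The size and direction of the Km error are unknown, so old curves cannot be corrected. Even stocks younger than a week need to pass step 5.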